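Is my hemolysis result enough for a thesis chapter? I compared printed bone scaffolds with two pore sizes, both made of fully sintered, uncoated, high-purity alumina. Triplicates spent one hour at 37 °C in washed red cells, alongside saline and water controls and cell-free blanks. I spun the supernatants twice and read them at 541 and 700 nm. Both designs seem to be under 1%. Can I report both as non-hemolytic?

Calculate each tube against the controls incubated beside it, and report the result as usual. Take the difference between 541 and 700 nm, deduct the relevant blank, and use 100 × (scaffold − negative)/(positive − negative). Provided that the saline supernatant stayed clear and the water lysed the cells fully, values below 2% are conventionally classed as non-hemolytic.

A one-hour result becomes misleading when a scaffold dissolves or trades ions with the buffer, as calcium magnesium silicates do. Those materials keep changing the cells' surroundings, and they can look alike at first yet differ widely the next day. They need an additional 24-hour incubation with controls of the same age.

Yours are sintered, high-purity alumina, which is essentially inert in saline, and there is no coating to degrade. Changing the pore size does not make the material reactive, so you have no such reason to extend the assay.

Give the mean, spread, loading and incubation conditions, and state that both designs were non-hemolytic in a one-hour direct-contact test.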